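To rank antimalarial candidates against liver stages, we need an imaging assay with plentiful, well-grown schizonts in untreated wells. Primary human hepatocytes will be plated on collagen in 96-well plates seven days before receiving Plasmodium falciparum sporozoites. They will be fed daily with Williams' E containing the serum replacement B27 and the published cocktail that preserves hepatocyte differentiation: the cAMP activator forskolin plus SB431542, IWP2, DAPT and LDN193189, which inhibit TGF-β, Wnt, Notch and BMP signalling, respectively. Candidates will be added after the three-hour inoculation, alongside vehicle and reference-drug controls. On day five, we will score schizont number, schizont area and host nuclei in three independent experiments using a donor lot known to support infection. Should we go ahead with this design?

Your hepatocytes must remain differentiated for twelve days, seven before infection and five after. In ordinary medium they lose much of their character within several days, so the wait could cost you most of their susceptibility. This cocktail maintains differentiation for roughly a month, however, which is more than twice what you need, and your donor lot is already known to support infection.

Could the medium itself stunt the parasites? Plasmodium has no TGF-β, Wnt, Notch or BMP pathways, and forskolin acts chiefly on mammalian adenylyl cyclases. That still leaves the host, in which five signalling pathways will have been altered for a week before infection. Does a recipe selected to preserve liver functions also preserve what a schizont needs? Your donor's record cannot answer that unless it was earned in this medium, and no well in your design lacks the cocktail.

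One could argue either way from the set-up, so the rest depends on what has been observed experimentally. The cocktail generally does no better than B27 medium alone, and probably yields fewer, smaller schizonts, even though IWP2, SB431542 and DAPT each help separately. Support for that penalty is limited, and its mechanism is unknown. B27 medium itself delays the loss of susceptibility by about a week, which addresses your wait before infection.

Do not start the screen yet. Infect one pilot plate from a single donor and sporozoite batch, comparing B27 alone, B27 with 0.5 µM IWP2, and the cocktail. Choose by day-five counts and area, checking host nuclei for cell loss. I think a simpler medium will probably win.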